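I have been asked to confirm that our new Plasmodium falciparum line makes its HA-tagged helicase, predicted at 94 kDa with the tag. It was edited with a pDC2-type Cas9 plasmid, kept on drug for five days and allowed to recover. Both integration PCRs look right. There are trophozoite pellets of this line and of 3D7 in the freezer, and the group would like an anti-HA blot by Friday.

I need the plasmid map first. Its Cas9 may carry 3xHA and outlast selection, giving bands near 168 and 95 kDa, the latter presumably a fragment. Since 3D7 lacks both, I could mistake that fragment for my helicase. If Cas9 is tagged, I'll add trophozoites whose only HA protein is that Cas9, confirm their 168 kDa band, and run a long gel. I'll accept only a band missing from both controls. If the candidates overlap, I'll need a helicase antibody or a verified Cas9-free clone before reporting expression.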